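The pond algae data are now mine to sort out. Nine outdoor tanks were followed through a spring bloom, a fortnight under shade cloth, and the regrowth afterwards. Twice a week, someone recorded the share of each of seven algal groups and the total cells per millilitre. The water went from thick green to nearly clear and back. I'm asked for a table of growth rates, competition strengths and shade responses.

Most people would fit a log-ratio Lotka-Volterra model to the shares and tabulate everything. That assumes constant totals. With large swings, growth rates can bear no resemblance to those from absolute counts, although load multiplies only the interactions. Interactions fare reasonably well, and perturbation effects fare best.

So I'll divide the totals by their grand mean and take the variance. If it is around 1 or more, I'll omit relative growth rates and cautiously keep competition and shading. Support for this cutoff is thin, so I'll also fit absolute counts, subtract the reference group's coefficients and compare each class.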